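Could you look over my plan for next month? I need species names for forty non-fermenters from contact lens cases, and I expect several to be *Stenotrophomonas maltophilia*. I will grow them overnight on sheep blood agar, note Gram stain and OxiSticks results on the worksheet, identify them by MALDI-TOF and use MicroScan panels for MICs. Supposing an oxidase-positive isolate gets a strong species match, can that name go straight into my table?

Your names will come from MALDI-TOF, which matches protein spectra and takes no oxidase entry. A strong match can go into the table under your normal acceptance rules.

Oxidase causes naming trouble when MicroScan biochemical reactions supply the identification. There the result becomes part of the biotype code, and a positive entry can make *S. maltophilia* appear as a different non-fermenter. A name that hinged on such an entry would call for retesting with two products. In your project, the swab could read either way and the spectral match would be identical.

I would organize the work like this:

1. Check that each overnight culture is pure, and note its Gram stain and oxidase reaction as you see them.
2. Run MALDI-TOF with your usual calibration and controls.
3. Accept matches that meet the instrument's species-level criteria, including *S. maltophilia* matches with a positive swab on the worksheet.
4. Interpret the MICs against those names.

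There is no second oxidase product to order for this. Go ahead with the forty isolates as planned.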